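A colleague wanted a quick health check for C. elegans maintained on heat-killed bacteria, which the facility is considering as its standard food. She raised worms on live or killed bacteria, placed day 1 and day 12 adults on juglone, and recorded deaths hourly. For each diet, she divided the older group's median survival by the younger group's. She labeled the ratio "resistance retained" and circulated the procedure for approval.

Both ratios have day 1 in the denominator, and that can be the age most vulnerable to juglone. Worms may toughen until day 3, then weaken while still outlasting day 1 adults on day 12. A ratio above one could thus conceal considerable deterioration. A diet that shifts development could also move the denominator, so she should record hours since the last molt.

I would approve a version that covers days 1, 3, 5, 8 and 12 on each food. She should offset the starting dates, challenge every group on the same fresh plates, and divide late survival by each diet's observed maximum. Findings differ among labs, so a pilot must establish whether either diet produces an early rise.

She should also add paraquat and heat, treating any juglone-only inversion as particular to that assay. Heavier juglone intake in young adults is an untested explanation. Stronger defenses are plausible too, because liquid-assay survival can keep improving to about day 6 at 42°C and day 10 in harsh peroxide, where even poorly feeding worms improve.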